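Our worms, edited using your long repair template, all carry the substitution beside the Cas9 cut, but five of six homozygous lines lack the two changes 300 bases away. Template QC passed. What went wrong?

Most likely this is partial copying of the template, which is common in worms. Incorporation drops steeply with distance from the cut, and the 300 bases of matching sequence between your edits act as a homology arm, letting repair finish before reaching the distant changes. A single-cut design with that stretch unchanged invites this, however good the template.

If the sixth line has all three changes, you may already be done. Sequence the whole region with primers outside the homology arms, and use a wider PCR to exclude a deletion masquerading as homozygosity. Then outcross it twice.

For independent lines, I'd inject one of the partial lines with a guide cutting within about 10 bases of the missing changes. Use a single-stranded oligo with 35 to 45 base arms, carrying both changes if they're close together, a silent PAM mutation and a diagnostic restriction site.

If there's no suitable guide, or you're starting again, cut on both sides of the region and supply a template with the intervening sequence silently recoded, leaving no long matching stretches and destroying both guide sites. Keep any splice signals intact. Screening more animals with the existing template is also reasonable if you genotype for the distant changes first.

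Keep a partial line, as it's a useful control for the single substitution.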